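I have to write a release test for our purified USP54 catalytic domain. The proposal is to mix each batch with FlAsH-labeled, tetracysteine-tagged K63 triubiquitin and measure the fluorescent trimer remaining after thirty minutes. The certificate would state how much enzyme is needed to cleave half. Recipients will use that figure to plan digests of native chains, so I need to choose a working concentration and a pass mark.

That certificate has to predict behavior on native chains, and the proposed substrate puts this at risk. FlAsH labeling slows the cleavage of K63 triubiquitin by this very domain. I suspect the chain-bound dye. If I titrate until half the fluorescent band is gone, I could understate every batch's activity, and excellent reproducibility would do nothing to expose the error.

I'll therefore qualify the substrate before choosing a dose. One reference batch at 300 nM will go into parallel digests of 3 µM native, tag-only and FlAsH trimer, all in the release buffer. I want a full Coomassie time course, because reactions with different speeds can all be finished at thirty minutes.

FlAsH earns its place only by matching the other two. My fallback is the workable TAMRA–maleimide conjugate, labeled at the sole C-terminal cysteine of the proximal ubiquitin and freed of excess dye by dialysis and size exclusion. It will have to meet the same standard.

I'll write substrate qualification as section one and set the pass mark on the chain that qualifies.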